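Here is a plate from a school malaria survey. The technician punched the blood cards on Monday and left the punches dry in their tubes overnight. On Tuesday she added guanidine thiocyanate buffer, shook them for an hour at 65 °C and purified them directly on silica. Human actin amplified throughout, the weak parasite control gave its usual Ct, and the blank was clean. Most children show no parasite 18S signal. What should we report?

Report those samples as having no parasite DNA detected. You would have reason to hesitate if the punches had spent the night in hot lysis buffer, because that can remove a faint Plasmodium signal while leaving the host control looking excellent. These punches waited dry, however, and were lysed for only an hour. The weak positive also shows that the batch recovered scarce parasite DNA. So apply your usual Ct cutoff, state the assay's detection limit, and release the results. Nothing in this schedule calls for another extraction.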